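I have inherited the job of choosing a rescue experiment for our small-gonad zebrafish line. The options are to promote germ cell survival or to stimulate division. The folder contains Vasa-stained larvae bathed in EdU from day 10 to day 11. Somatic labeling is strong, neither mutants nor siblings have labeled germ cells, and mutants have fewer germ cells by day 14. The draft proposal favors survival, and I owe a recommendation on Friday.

I cannot exclude a division defect by comparing two zeros. At this age, EdU immersion can miss multiplying germ cells even as their neighbors label well. Not every lab finds this, so I will count germ cells on days 8, 10, 12 and 14. If sibling numbers climb across the labeling window, our assay failed.

I need a marker that is independent of uptake, so I will stain stage-matched day 10 larvae for Vasa and phospho-histone H3. My instinct says it will be too sparse, but tyramide amplification and scoring of nucleus-wide signal can make around half of wild-type germ cells positive. I must include those prophase nuclei and set conditions against a no-primary control.

From whole-gonad stacks spaced at most 5 µm apart, I will calculate 100 × positive germ cells / total germ cells. That is only a relative index, since G2 cells might contribute. I will also stain for cleaved caspase 3.

A lower index would favor rescuing division, while extra death would favor survival. On Friday I will recommend measuring both before we choose.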